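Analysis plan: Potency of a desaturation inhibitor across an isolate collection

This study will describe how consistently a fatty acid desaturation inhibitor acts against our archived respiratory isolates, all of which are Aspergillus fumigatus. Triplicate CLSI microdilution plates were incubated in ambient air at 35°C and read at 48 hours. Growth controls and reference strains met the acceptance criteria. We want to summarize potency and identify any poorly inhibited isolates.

Incubation in air can understate the activity of membrane-directed compounds against Cryptococcus neoformans, whose susceptibility can rise at host-like CO2 levels. This collection contains only A. fumigatus, for which the limited evidence available indicates no such dependence. The existing readings will therefore be analyzed as collected.

Each isolate's minimum inhibitory concentration will be the median of its three complete-inhibition endpoints. We will report the range and the concentrations inhibiting 50% and 90% of isolates, together with the incubation conditions. Off-scale readings will remain inequalities, and isolates with unusually high values will be retested.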